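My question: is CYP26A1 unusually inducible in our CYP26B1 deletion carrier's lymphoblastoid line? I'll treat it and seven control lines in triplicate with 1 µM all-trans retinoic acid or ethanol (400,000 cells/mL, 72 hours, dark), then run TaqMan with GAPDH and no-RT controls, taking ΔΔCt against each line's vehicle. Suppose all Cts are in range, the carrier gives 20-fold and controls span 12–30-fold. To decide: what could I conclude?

Retinoic acid induction of CYP26A1 is best characterised in material such as liver and embryonal carcinoma cells, and the assay relies on working retinoid receptors and a measurable starting level of transcript. Lymphoblastoid cells could fall short on either, particularly the second, since a vehicle Ct near the detection limit makes fold change erratic. However, your Cts are in range and every control responds at least 12-fold, so your lines have what the method needs, assuming clean no-RT wells.

The calculation also relies on GAPDH holding steady, and 72 hours of retinoic acid can alter lymphoblastoid growth. A shift shared by all lines would not affect the comparison. To conceal even a 60-fold response, GAPDH would need a threefold shift peculiar to your carrier, which is unlikely and should show in the raw Cts at equal RNA input.

Finally, 1 µM is a strong stimulus, and could override a difference in retinoic acid clearance that matters at nanomolar levels. That limits how far you can extend the result, but the comparison at your chosen dose remains valid.

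You could conclude that CYP26A1 is not unusually inducible in this carrier's line after 72 hours with 1 µM retinoic acid. Its 20-fold response sits almost at the centre of the control range on a log scale, about 4.3 cycles against 3.6 to 4.9. This gives no evidence of exaggerated compensatory induction, though it does not exclude a subtle difference or altered retinoid handling in other tissues.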